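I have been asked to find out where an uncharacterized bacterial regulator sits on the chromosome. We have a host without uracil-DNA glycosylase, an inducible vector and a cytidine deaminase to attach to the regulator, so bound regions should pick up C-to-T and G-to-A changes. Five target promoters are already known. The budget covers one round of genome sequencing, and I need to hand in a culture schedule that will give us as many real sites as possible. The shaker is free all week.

My first thought is to use the whole week, since edits are inherited and ought to accumulate as 1 − exp(−kt). But that assumes edited cells keep pace with their neighbors. Mutated promoters and genes can slow growth, and a harmless edit sinks along with any costly ones in the same chromosome. Ignoring new editing, a growth deficit s multiplies the edited odds by 2^(−sg) over g generations. If s were 0.15, ten generations would take 25% down to roughly 10%.

So editing can peak around one day and then fall across the targets, even with fresh inducer and mild dilutions. Selection is only the probable explanation, but either way I have to measure the harvest time.

1. I will attach a highly active deaminase through a short linker, at the end away from the DNA-binding domain.
2. I will induce three independent cultures at an OD600 of about 1.0 and dilute them fivefold into fresh inducer every 12 hours.
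3. I will freeze pellets at 12, 24, 36 and 48 hours, Sanger sequence the known promoters, strong and weak, and score the most edited base in each. The peak pellets get the sequencing budget. If the pilot falls through, I will take 24 hours and expect less from anything later, though our system could differ.
4. I will sequence to about 100-fold coverage, keep variants common to all three cultures and subtract those in the parent, empty-vector and deaminase-only controls. Sites that also appear with unrelated regulators are suspect.
5. I will look for a motif within 100 bases either side of promoter edits and test new candidates with binding assays.

My report must not rank affinity by editing percentage or call unedited promoters unbound, especially if this protein turns out to be a small repressor.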